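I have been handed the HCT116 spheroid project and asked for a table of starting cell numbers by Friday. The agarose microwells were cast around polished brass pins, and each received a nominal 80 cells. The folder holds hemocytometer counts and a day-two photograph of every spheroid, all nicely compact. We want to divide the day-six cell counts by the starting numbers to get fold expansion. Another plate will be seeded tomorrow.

These spheroids formed from whichever cells reached the bottom of a hole left by a pin. Pulling that pin out can tear the gel, even when the brass is polished. Agarose is non-adhesive, but torn walls can mechanically catch a tenth to a half of the cells, most of them for days. The rest still compact, so my photographs cannot establish complete collection.

That makes 80 an upper bound. If only half arrived, true expansion would be twice what I would calculate.

Tomorrow I will count about ten test dispenses from stirred suspension. Most importantly, at a fixed starting time I will image several wells per casting batch from rim to bottom. Cells delivered minus cells outside the aggregate gives my starting number, which I can check against nuclear counts in a few early aggregates. I will list it beside the seeded number, with standard deviation, well count and time.

The loss range is too weakly supported to correct the old plate. Its entry will read "80 cells seeded per well; incorporation not measured."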